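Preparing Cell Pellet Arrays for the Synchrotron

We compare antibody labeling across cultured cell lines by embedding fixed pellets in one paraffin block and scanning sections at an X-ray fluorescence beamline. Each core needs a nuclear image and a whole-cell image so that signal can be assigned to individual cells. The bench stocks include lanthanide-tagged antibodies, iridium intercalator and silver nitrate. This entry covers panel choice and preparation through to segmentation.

A quick preparation with iridium followed by silver could report cells that do not exist. The stains can precipitate together at just 10 µM silver nitrate, putting flakes into both maps despite their well-separated emission lines.

1. Include histone H3 and cytoplasmic or membrane antibodies covering every cell line, because these provide a nuclear check and the outlines.
2. After labeling, wash twice in Tris-buffered saline to clear unbound antibody.
3. Incubate with iridium intercalator for ten minutes to mark DNA, then wash in buffer for five minutes to remove the excess.
4. Add no silver. Excluding its map later cannot remove deposited iridium.
5. Dip in doubly distilled water to remove salts, and dry overnight at room temperature.
6. Normalize each usable outline channel from its 0.5th percentile (zero) to its 99.5th (one), clip, and average. Scaling keeps the brightest antibody from dominating.
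7. Verify that iridium follows H3, since real nuclei should show both, and segment using the nuclear map and the averaged image.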